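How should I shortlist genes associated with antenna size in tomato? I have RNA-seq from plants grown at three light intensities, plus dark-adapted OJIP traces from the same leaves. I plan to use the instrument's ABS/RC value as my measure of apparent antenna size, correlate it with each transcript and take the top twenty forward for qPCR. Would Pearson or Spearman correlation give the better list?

The three growth intensities matter more here than the choice of coefficient. Light history can alter excitation transfer between PSII units, and ABS/RC is calculated as if there were none. Greater connectivity flattens the start of the trace and pushes ABS/RC down. This can reorder your leaves, so even Spearman could select genes that track connectivity or give correlations of the wrong sign.

Rebuild the trait leaf by leaf from fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and the maximum (Fm):

- VJ = (FJ − F50)/(Fm − F50)
- W = (F100 − F50)/(FJ − F50)
- WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
- C = (WE − W)/[VJ × W × (1 − WE)]
- Standard ABS/RC = 4(F300 − F50)/[(FJ − F50)(1 − F50/Fm)]
- Corrected ABS/RC = standard ABS/RC × (1 + C)

Examine the early readings wherever C is negative or unusually large. Then run Spearman against both traits, report both lists and prioritise genes that hold their direction in each. The others depend on a connectivity model with limited validation. Before spending money on those, see which trait agrees better with chlorophyll measurements and CO₂ uptake per absorbed photon.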